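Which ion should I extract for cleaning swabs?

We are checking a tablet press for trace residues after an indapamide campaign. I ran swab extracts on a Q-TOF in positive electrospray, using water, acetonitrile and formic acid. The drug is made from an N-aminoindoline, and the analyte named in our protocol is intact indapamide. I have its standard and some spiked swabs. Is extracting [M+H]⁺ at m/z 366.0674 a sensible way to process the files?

Yes, that is the right ion for your analyte.

The aminoindoline connection would matter if you were measuring the free amine, impurity C. That compound oxidises easily and can show up mostly as [M+H−2H]⁺, so one starts at m/z 147.0917 and treats 149.1073 as faint corroboration. Retention time is then needed to distinguish it from the aminoindole degradant, whose protonated ion has the same formula.

Your protocol, however, specifies intact indapamide. Its amino group is acylated, so it lacks the free amine's ready oxidation and is measured normally as [M+H]⁺. You have no reason to move the window down by two hydrogens.

Extract 366.0674 with a window of about ±0.003 Da, adjusted to your instrument's mass accuracy, and match the peak to the retention time of your standard. Calibrate over a range that brackets the cleaning limit, check a blank swab for interference, and use the spiked swabs to establish recovery. Then convert the result to residue per swabbed area and compare it with your limit.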